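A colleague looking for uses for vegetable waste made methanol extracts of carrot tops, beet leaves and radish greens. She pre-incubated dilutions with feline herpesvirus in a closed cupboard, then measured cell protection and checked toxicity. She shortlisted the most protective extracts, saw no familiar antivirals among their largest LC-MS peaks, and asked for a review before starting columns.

Only the largest peaks were checked, yet these green tissues probably yield pheophorbide A, which can matter at trace levels. This chlorophyll derivative can inhibit enveloped viruses at tens of ng/mL, and the cupboard does not rule that out. It might explain her whole shortlist.

She should first measure its mass fraction in every extract, using HPLC at 650 nm and an authentic standard. Next she needs three independent concentration curves for the pure compound under her exact assay conditions. Not every lab sees the same effect, so anyone following this advice should make that check.

After fitting a Hill curve, she can predict protection at each extract's pigment concentration, which is dose multiplied by mass fraction. Predictions close to complete protection call for more dilution, since additional activity would be invisible.

Her revised shortlist should contain non-toxic extracts giving over 80% protection and significantly outperforming their predictions. Ten percentage points is a starting estimate of assay noise, and curve uncertainty also counts. The gap justifies follow-up, although tannins, related pigments or synergy could produce it.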